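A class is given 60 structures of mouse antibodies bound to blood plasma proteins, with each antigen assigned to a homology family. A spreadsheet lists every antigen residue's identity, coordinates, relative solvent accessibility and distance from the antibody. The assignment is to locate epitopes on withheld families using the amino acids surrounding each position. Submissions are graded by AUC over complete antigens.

**Question 1. Which residues should the epitopes be compared with?**

Use all the others, including the core. Define the epitope as residues within 4 Å of the antibody. From the training families, calculate L(a) = log[p_epitope(a)/p_background(a)], with pseudocounts and reduced weight for redundant sequences. Score a position by adding up L within Cα distance k, giving a residue at distance d the weight 1 − 0.8d/k. Begin near k = 22 Å and tune it.

**Question 2. Why not discard residues below 10% accessibility and handle exposure separately?**

Buried residues still count in the grading. The full table mostly captures how surface and core differ in composition, and filtering weakens that signal, increasingly so as the cutoff rises. Expect to lose several hundredths of AUC. An exposure term does not recover all of it, probably because neighbourhood composition describes something that geometry misses.

**Question 3. Does a good grade show that the table captures what antibodies prefer?**

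No, because part of the grade comes from recognising surfaces. For ranking exposed residues alone, the better background is unsettled, so test both tables by surface-only AUC.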